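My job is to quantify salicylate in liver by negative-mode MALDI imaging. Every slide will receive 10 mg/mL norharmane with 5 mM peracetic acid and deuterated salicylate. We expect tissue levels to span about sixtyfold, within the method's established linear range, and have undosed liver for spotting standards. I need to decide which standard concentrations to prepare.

Liver could suppress ionization, but the deuterated standard shares that suppression and corrects for it. I do pause over covering a broad range with few concentrations. Wide steps fail when the varied ingredient both helps and harms, so that a peak hides between them. Peracetic acid behaves that way: it does little at 1 mM, helps near 5 mM and hurts by 10 mM, probably partly through crystal changes. Choosing its dose takes close steps and microscopy.

Here, though, its dose is fixed. I'm varying analyte within a linear range, where there can be no hidden peak, so ordinary serial dilution is right.

I'll spot five standards in threefold steps, plus a blank, on the undosed liver, spray them alongside the samples, and calibrate the ratio of salicylate to deuterated salicylate against the amount applied.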